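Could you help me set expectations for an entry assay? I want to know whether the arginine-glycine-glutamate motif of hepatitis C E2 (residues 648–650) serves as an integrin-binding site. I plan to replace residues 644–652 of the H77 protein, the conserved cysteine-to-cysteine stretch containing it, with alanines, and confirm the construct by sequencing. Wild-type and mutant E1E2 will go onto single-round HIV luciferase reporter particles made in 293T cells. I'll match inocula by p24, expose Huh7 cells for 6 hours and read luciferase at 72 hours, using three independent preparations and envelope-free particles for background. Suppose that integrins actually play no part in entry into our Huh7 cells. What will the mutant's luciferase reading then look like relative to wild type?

If integrins play no part, losing an integrin-binding motif would itself cost nothing. Your substitution removes much more than the motif, however. It changes nine consecutive residues, including cysteines 644 and 652, which form disulfide bonds in E2. Replacing them breaks those bonds and leaves their partner cysteines free to mispair. The likely result is misfolded or aggregated E1E2 that is poorly packaged or cannot mediate entry.

Your controls would not reveal this. Sequencing confirms only the DNA, and p24 counts cores, which bud perfectly well without functional envelope. To test the motif, keep both cysteines and make single substitutions at 648–650, checking E2 incorporation, conformation-dependent antibody recognition and CD81 binding. Integrin blockade or knockdown with wild-type particles would test the idea independently.

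As designed, expect the mutant to read far below wild type, probably at or near the envelope-free background, even though integrins are irrelevant to entry.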